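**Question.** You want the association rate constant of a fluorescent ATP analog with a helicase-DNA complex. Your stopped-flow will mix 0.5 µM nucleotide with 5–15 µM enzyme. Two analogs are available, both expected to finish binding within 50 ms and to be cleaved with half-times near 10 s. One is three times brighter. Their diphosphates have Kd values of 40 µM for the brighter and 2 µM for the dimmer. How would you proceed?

**Model answer.** Enzyme depletion is no concern, since the excess is at least tenfold.

One trace will add together several species, and opposing contributions to a sum can erase each other. The brighter analog's diphosphate will mostly leave the enzyme and dim, which could cancel a slow rise from a conformational change. Anyone seeking that change would need a diphosphate Kd well below the enzyme concentration.

However, this loss requires cleavage, and under 1% of the nucleotide is cleaved in 50 ms. Whatever happens later cannot alter the binding phase. Use the brighter analog, fit the first 50 ms at five enzyme concentrations, and take the association rate constant from the slope of observed rate against concentration.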